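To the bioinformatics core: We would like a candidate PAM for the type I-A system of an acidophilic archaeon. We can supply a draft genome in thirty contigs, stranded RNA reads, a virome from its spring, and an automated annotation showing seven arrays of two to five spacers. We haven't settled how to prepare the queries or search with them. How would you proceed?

Reply: Each of those arrays gave the annotator only a few copies from which to learn the repeating unit. Sparse copies can yield an incomplete unit, probably because the end ones are often degraded, with the rest assigned to the intervening sequences.

We know this only from slight evidence in type I-B, but if it applies here, your spacers would carry bases that their viral targets never had. Good hits would be discarded, and a 5′ addition would conceal the PAM within the match.

We would therefore begin by comparing spacers. After orienting each repeat family with your RNA reads, we'll measure conservation column by column from both ends of the distinct spacers. Any nearly invariant terminal run will be rejoined to the repeat, and the internal repeats checked for agreement. Only afterwards will we search the virome, filter on full-length alignments, and plot ten bases either side of the corrected protospacers.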